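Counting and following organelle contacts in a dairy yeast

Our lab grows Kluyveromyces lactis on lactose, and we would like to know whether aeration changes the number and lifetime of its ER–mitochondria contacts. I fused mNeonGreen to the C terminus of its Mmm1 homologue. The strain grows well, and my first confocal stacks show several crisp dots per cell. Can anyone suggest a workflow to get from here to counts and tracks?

Your biggest improvement will come from changing the label. In Saccharomyces cerevisiae, around a quarter of cells carrying a C-terminal Mmm1 fusion contain dots with no neighbouring mitochondrion and no detectable ERMES partners. Because Mmm1 is an ER membrane protein, a cluster of it does not establish that the other organelle is there. Good growth and plausible averages can hide this. The evidence is limited to the W303 background, so you will need to test your species directly.

1. Fuse the fluorophore to the C terminus of Mdm12 or Mdm34 at its native locus, and add a matrix marker in another colour.
2. Image the full depth of each cell at 0.2–0.3 µm spacing.
3. Score association slice by slice. Accept dots beside the matrix signal, since ERMES sits on the mitochondrial surface. Dots containing two labelled subunits can calibrate the allowed distance.
4. If you stay with Mmm1, add the matrix marker and retain only associated dots, preferably confirmed by a second subunit. State what fraction of dots you rejected and what fraction of cells had any. Label your existing results "Mmm1 foci".
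5. Check association along every track. Accept a new dot once it has lasted a minute. For a merger or split, require a minute in each state and see the event within one plane. A dot that outlasts the movie gives only a minimum lifetime.
6. If one aeration condition gives fewer dots, examine mitochondrial shape, dot intensity and protein abundance. The same amount of protein may have gathered into fewer sites.

For orientation, S. cerevisiae has five or six foci per cell on glucose and about nine on ethanol–glycerol, but your yeast may differ. Do not substitute a brightness or duration filter for the second channel, because neither is known to identify real contacts. Even verified dots do not prove membrane bridging or lipid transfer, and contacts made by other tethers will go unseen.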